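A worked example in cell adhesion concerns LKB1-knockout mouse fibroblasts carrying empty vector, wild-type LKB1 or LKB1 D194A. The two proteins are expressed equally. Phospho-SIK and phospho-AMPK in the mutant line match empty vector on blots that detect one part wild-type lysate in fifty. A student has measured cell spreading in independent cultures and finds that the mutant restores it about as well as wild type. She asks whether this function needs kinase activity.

Her data support the usual reading, that the function is kinase-independent in these cells.

That reading becomes unsafe when a supposedly dead enzyme still works a little. LKB1 K78I is such a case. It reportedly keeps about a tenth of normal activity, and it can restore transcription and anti-PD-1 sensitivity even where it fails to restrain tumor growth. Rescue by that allele may simply mean that a response needs very little phosphorylation.

This student used D194A, which lacks the aspartate that binds magnesium for catalysis. Her blots also show no activity above background, although they could reveal 2% of the normal signal. She already has an appropriate inactive allele and can analyze the three lines as they stand.

For each independent experiment, she should calculate (mutant − empty vector)/(wild type − empty vector) from mean cell area, and then report the average with its confidence interval. A value near one indicates full rescue. She can write that LKB1 restores spreading without detectable catalytic activity, consistent with a scaffolding role.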